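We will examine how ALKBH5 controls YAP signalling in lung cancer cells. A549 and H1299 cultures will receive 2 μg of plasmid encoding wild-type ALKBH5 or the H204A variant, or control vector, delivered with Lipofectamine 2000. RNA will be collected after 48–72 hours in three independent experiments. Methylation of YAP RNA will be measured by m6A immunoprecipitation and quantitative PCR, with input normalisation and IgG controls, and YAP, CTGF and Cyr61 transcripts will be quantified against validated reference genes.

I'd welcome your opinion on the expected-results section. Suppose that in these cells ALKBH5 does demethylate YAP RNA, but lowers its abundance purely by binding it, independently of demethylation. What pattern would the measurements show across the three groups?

Wild-type ALKBH5 should lower input-normalised YAP m6A, while H204A should leave it near the vector level. Both should reduce YAP RNA similarly, with CTGF and Cyr61 falling as downstream targets.

H204A removes an iron-coordinating residue, disabling demethylation, whereas repression here needs only binding. Could the substitution also spoil expression or RNA binding? RNA is held largely by surrounding basic surfaces and loops, so this active-site change should leave binding broadly intact. That doubt would chiefly matter if the mutant failed to repress. Here it should still repress, which would itself show that enough functional protein is present. Lower YAP RNA with unchanged methylation in the H204A group would therefore support demethylation-independent regulation.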